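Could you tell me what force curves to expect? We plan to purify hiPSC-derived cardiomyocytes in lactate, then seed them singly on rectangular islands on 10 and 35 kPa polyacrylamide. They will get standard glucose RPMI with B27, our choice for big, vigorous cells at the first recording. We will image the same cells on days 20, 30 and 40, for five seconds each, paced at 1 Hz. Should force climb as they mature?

Light damage is the usual fear with repeated imaging, but three five-second movies make it unlikely. I would look harder at a condition picked for how cells start, when your question is how they finish. Quick growth and endurance are different properties, so an early leader can end up last.

For you, that condition is the medium. Cardiomyocytes returned to glucose can be larger and stronger on day 20, then weaken and die sooner than those left in lactate, especially at 35 kPa. Your curves may therefore fall, and you could blame age or stiffness for something partly due to feeding. Lactate may help by favouring oxidative metabolism.

I would keep them in the purification medium through day 40: glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate, changed every two days. They need no glucose recovery. Expect a modest rise on soft gels and a plateau on stiff ones, with substantial cell loss even so. Results from other labs are mixed, so run your first batch in both media, on both gels, to the last recording.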